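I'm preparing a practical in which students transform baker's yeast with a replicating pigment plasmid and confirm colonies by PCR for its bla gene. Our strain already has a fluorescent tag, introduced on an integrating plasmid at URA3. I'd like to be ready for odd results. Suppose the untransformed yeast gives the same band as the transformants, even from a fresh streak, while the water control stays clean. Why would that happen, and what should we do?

That result would mean the primers amplify something in the starting strain, so their band cannot prove transformation. The likely source is the tagging plasmid, whose E. coli backbone may have entered along with its marker. Such remnants are known in Bacillus subtilis hosts built by plasmid integration. For your yeast, that explanation needs checking.

Start by comparing the two plasmid maps, looking for bla, the bacterial origin and any shared selection marker. Then choose primers within the pigment gene and verify that untransformed cells give no product.

The new band will show that the gene is present without showing where. If the maps overlap, the incoming plasmid might recombine into the chromosome, though I can't say how often. Before storing a clone as plasmid-bearing, recover plasmid from several transformants with a yeast protocol. Yields are low, so pass it through E. coli, then compare it uncut and digested with the original. Recovery won't exclude an additional integrated copy.

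Test the starting strain before the practical, and hand out only primers that leave its lane empty.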